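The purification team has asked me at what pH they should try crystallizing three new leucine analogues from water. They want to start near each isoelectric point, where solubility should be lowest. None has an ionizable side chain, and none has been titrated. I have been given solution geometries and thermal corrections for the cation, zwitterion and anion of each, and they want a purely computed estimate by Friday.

I should get both pKa values from D-PCM with escaped-charge compensation, then average them for the isoelectric point. Averaging preserves any shared bias, so ordinary IEF-PCM with UAKS cavities could send the team a couple of pH units too high. Explicitly correcting for density outside the cavity seems to counter that drift, reducing pKa error by perhaps half a unit to one unit.

My Gaussian 09 route will be `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with PCM options `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. I must see the compensation in the logs, as D-PCM loses its edge without it. I will leave the basis at this size to suit the empirical radii.

Water and hydronium need matching calculations. For each proton transfer to water, I will convert the thermally corrected free energy using pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M for every species).

The approach is unproven for these analogues, so leucine itself will be my control. With a unit or two of uncertainty left, I will recommend a pH screen around each estimate.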